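A tissue engineer would naturally assume that a gel which supports few blood vessel networks by itself will also fail around a brain organoid. Yet dense gel works there. It gradually degrades and delivers vessel cells to the tissue surface, where they connect, and a gel-only test offers no such surface.

A microbiologist can be similarly misled by an antifungal that blocks unsaturated fatty acid synthesis. It may leave Cryptococcus growing in air but inhibit it in tissue-level carbon dioxide, possibly through membrane remodeling. Each simplified test removes a circumstance on which success depends.

**Worked case**

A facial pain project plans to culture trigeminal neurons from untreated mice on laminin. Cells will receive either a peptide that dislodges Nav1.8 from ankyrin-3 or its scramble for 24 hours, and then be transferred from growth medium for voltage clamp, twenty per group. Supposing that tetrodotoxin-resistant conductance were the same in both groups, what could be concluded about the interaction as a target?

The conclusion concerns pain, but the test contains nothing of the painful state. As with gel lacking tissue or a fungus lacking carbon dioxide, the missing circumstance may be the one that matters. We could conclude only that no effect was detected at rest, and dropping the target would be premature.

In dorsal root ganglia, disrupting this interaction lowers conductance in sensitized or injured neurons while sparing resting ones. Ankyrin probably protects the additional channels that stimulation sends to the membrane. Trigeminal neurons may behave likewise, but that needs checking.

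Run both peptides with and without 250 µM 8-Br-cAMP, applied for 30 minutes at 37°C after pretreatment and immediately before recording. First establish that it raises conductance in scramble controls. A reduction confined to stimulated cells would confirm the suspicion. Count a negative against the peptide only if sensitization worked and the confidence interval excludes a minimum effect chosen beforehand.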